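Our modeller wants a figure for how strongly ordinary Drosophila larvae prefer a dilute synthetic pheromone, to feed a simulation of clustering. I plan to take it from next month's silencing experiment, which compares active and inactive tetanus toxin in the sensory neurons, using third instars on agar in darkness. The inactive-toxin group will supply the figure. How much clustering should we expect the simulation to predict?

I would be letting a treated group stand for untreated animals. Whenever a control has some effect of its own in the treatment's direction, it moves the starting line, and nothing within the experiment reveals the move. Red-cell bursting assays have this trouble: plain buffer can itself burst cells that added protein would protect, probably by coating surfaces, so subtracting the buffer reading hides real activity.

My version of that buffer is the inactive toxin. If it blunts attraction, the modeller gets too small a number, and should see less clustering than real preferences would produce. We might then invent a second cue to explain the shortfall.

Larvae expressing inactive toxin can indeed score between non-expressing and silenced larvae at low pheromone doses. Indirect toxicity is suspected but unproven, and there is no correction factor. So I'll run a third group alongside, carrying the toxin transgene and the driver's empty landing site in a matched background. Their mean, with plates as replicates, goes to the modeller. I'll report the inactive-toxin score separately, as a possible underestimate.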